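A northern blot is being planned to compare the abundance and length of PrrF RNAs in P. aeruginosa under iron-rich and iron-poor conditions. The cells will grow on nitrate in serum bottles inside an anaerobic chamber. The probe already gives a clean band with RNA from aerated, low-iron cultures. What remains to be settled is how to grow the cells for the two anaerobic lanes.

Most people would first leave iron out of one bottle. To see why that disappoints, consider what produces a band.

At equal loading, intensity follows PrrF's share of the RNA. Raising that share requires cells both to sense scarcity and to remain capable of responding. Nitrate respiration relies heavily on iron enzymes, so omission probably removes that capability. The explanation is unproven, but the practical outcome is near arrest with little PrrF or pvdS induction, despite low cellular iron. Harsher depletion is unlikely to help.

It follows that iron should be difficult to obtain yet sufficient for growth. Adding the Fe(II)-binding protein calprotectin to replete medium permits growth and can raise PrrF by tens of times or more.

1. Make defined medium containing 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Include 1 mM calcium for tight metal binding.
2. Exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Its heterodimer molarity is A280/18,450 in a 1 cm cell.
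3. Add 10 µM to the treated bottles and matching buffer to the controls, using acid-washed, oxygen-purged, stoppered glass.
4. Inoculate from a metal-replete preculture to OD600 0.05 and incubate for about 8 hours at 37°C.
5. Extract RNA with small species retained, load equal amounts, and normalize PrrF to 5S RNA.
6. Verify that viable counts increased and that feoB and phuR rose with PrrF. Confirm anaerobiosis by higher nirS or hemN than in aerated cells.
7. Check znuA and mntH2, because the protein withholds other metals as well.

Not every laboratory sees the same pattern, so include an omission lane on your first blot and judge the difference yourself.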